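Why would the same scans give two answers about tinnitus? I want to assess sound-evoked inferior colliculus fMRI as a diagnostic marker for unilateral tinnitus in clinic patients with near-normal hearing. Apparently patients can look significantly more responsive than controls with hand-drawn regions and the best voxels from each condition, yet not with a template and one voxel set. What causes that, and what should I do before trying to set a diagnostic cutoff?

The cause is only partly understood. Those pipelines differ in two ways, and the region boundary is probably the more important. Change nothing else and the left colliculus response shifts, whether the tinnitus is on the left or the right. Hand-drawn regions are bigger than the template, although the two overlap well.

The shift occurs in both groups and seems larger in patients. That might reflect a bias peculiar to patients, but it could also arise if the template reduced all responses proportionally and patients had more to lose. The evidence is too thin to choose, or to say which boundary measures better.

You can find out how much it matters in your own images.

1. Adopt one voxel rule. A serviceable one is to rank the region's voxels by each person's F-test of all sounds against silence and keep the top 10% for every condition. Use percent change from those voxels' baseline. Expect only about three 2 mm voxels in a template colliculus.
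2. Extract everyone's response twice, once with the template and once with a region drawn blind to diagnosis. Use the same rule and statistical model for both.
3. Compare the sizes and confidence intervals of the two group differences. Losing significance does not by itself mean that the estimate has changed much. If they agree and the intervals are tight enough to show it, the result is robust to these boundaries. If not, give both and regard it as tentative.
4. With the boundary held constant, compare fixed and per-condition voxels in the same manner.

Do this on both sides, as the boundary effect has yet to be demonstrated on the right or in other cohorts. Don't assume every difference will vanish, either. With a template and fixed voxels, the right colliculus still shows a weaker preference for the left ear in patients than in controls.

For your marker, take response size forward to cutoff development only if the group difference holds with both boundaries and both voxel rules.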